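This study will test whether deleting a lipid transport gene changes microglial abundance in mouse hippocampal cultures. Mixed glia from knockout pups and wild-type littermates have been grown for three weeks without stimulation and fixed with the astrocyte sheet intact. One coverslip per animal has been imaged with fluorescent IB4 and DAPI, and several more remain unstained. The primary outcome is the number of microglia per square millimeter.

Lectin counts arise from cells that outshine their surroundings. Round, activated microglia usually do, whereas ramified microglia may be barely brighter than nearby astrocytes. A deletion that merely changed cell shape could therefore appear to change abundance.

The primary outcome will consequently be measured with Iba1. Reserve coverslips from both genotypes will be stained together for Iba1, IB4 and nuclei, with the antibody titrated to show fine processes. At least ten random fields per culture will be acquired at constant settings, without reference to the lectin. A blinded scorer will count each nucleus within an Iba1-positive body, and genotypes will be compared using one mean density per animal. The proportion of those cells that are round and IB4-bright will be a secondary outcome.

The concern rests on qualitative observations in rat cultures and may not carry over to mice. We will therefore score IB4 alone before uncovering Iba1, and report the proportion detected for each shape and genotype. The existing lectin images will contribute totals only if the two stains agree.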